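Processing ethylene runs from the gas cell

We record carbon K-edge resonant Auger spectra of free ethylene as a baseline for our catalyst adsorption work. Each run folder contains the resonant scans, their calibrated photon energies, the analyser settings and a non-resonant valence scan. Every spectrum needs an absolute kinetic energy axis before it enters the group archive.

1. Calibrate the non-resonant scan on its adiabatic origin, which is dependable without core excitation.
2. Overlay every isolated one-hole band on its non-resonant counterpart at each photon energy. Match resolution and adjust height and offset, so that only shape is judged.
3. **Choose the least changed band with a measurable, recognisable peak, even over a sharper one.** Core-excited nuclear motion can obscure a normally dominant origin, and misidentifying it can inflate kinetic energies by tenths of an eV.
4. Take BE_ref from the same peak in the non-resonant scan, because a maximum need not lie at the adiabatic energy.
5. Measure its position, KE_ref, and add Δ = (hν − BE_ref) − KE_ref to each axis to satisfy energy conservation.
6. Plot Δ against photon energy at fixed settings, since this procedure has had little validation. Resemblance to the absorption profile suggests a moving reference.
7. Report the reference precision and residual shape changes, as both limit accuracy.
8. If all bands distort, use a calibrant gas with identical analyser settings.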